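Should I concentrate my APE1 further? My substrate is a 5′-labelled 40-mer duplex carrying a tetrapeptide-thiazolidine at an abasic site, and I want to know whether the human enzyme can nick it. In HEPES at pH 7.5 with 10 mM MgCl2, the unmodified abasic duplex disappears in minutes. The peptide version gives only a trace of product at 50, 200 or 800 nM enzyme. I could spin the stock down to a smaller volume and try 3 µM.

Save your protein and drop the MgCl2 to 0.1 mM, at pH 6.8, allowing for any EDTA you carry in. High magnesium all but blocks this reaction. Under these nucleotide incision conditions, expect saturation near 20 nM and half the adduct gone in roughly 15 to 20 minutes, so extend the time before declaring it resistant. Measure adduct-band loss against a no-enzyme lane, since your trace product may come from free abasic DNA. Finally, label the 3′ end. True incision leaves the peptide on that fragment, making it migrate more slowly than the abasic product.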